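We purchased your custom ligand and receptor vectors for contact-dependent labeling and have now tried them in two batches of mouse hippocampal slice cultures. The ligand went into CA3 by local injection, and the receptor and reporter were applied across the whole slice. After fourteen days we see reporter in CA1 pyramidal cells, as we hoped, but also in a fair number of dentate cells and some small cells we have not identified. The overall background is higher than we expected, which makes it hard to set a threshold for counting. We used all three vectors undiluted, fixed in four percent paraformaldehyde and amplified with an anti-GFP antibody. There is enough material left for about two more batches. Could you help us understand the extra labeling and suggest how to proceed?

The likeliest cause is ligand-independent background from undiluted receptor and reporter, magnified by antibody amplification. Some labeling may be real, since dentate axons contact CA3 and CA3 projects back. The small cells could be glia or interneurons.

We suggest this order:

- Stain existing slices for NeuN, GAD67, GFAP and the ligand, to identify the cells and check for injection spread. If it has spread, reduce the volume.
- In batch one, keep the ligand unchanged and test receptor at 1:3, 1:10 and 1:30 with reporter at 1:3, each with and without ligand. Include reporter alone, diluting further if it glows. Image native fluorescence at days 7, 10 and 14.
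- In batch two, repeat the best condition, setting your threshold at the 99th percentile of matched no-ligand cells.

If background persists, restrict receptor delivery to CA1.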